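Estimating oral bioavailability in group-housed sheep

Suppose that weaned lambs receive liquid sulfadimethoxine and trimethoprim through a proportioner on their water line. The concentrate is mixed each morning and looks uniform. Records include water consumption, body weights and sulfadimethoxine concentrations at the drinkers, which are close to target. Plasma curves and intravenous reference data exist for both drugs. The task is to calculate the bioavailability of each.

Bioavailability depends on the dose swallowed, so first assay trimethoprim at the drinkers. The labelled ratio may not survive the pump and pipes. Trimethoprim can arrive at about a twentieth of target while sulfadimethoxine arrives almost in full, even from fresh, uniform stock containing organic diluent. Undelivered drug would then be mistaken for unabsorbed drug.

For each ingredient, sum measured concentration (mg/L) times intake (L/kg) across intervals. Divide oral plasma AUC by this dose, then by intravenous AUC per unit dose. Losses depend on the system, so without its own water assay, trimethoprim's bioavailability remains undetermined.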